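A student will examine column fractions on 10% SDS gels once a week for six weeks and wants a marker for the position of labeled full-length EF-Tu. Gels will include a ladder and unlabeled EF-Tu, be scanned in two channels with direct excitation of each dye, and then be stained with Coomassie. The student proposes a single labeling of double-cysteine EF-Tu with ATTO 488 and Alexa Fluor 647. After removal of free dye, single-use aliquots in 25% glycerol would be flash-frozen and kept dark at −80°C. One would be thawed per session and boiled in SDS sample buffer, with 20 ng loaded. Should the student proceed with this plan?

Twenty nanograms of a 43 kDa protein is a little under half a picomole. Even with incomplete labeling, that is ample for a fluorescence gel scanner with dyes this bright. The band may be faint or invisible after Coomassie staining, but the unlabeled EF-Tu and ladder provide the references at that stage. Scanning first also means that the stain cannot quench the signal before it is recorded.

Labeling two cysteines with two dyes will give a mixture of molecules carrying one of each, two of the same, or only one dye. That would complicate a FRET measurement, but here all of them are full-length EF-Tu. The dyes add roughly one to two kilodaltons, which could shift or slightly broaden the band on a 10% gel, and a marker for labeled protein ought to show that shift. Energy transfer could dim the ATTO 488 signal somewhat, but denaturation should reduce it, and Alexa Fluor 647 is excited directly. Locating a band does not depend on the ratio between the channels.

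Storage asks little of this preparation. EF-Tu can lose activity when handled poorly, but a protein about to be boiled in SDS needs only an intact chain and attached dyes. Six weeks at −80°C in glycerol should preserve both, while darkness and single-use aliquots remove the concerns about bleaching and repeated thawing. The usual cysteine-maleimide linkage is a thioether, which survives brief boiling in ordinary reducing sample buffer well enough for this purpose. Free dye has already been removed, and any trace remaining would run near the front, far from EF-Tu. Substantial degradation would show as lower fluorescent bands on the weekly gels themselves, so a separate stability trial would add nothing useful.

Fresh labeling each week would cost time and introduce differences between batches, whereas one preparation gives all six gels the same reference. The student should proceed with the plan as proposed.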